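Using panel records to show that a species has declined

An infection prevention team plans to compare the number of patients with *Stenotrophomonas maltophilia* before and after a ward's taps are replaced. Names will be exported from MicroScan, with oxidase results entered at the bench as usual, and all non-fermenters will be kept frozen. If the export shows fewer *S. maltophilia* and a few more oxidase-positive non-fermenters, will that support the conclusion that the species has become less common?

The export alone will not support it. Some of the missing cases could be listed under other names, because oxidase is built into the biotype and a positive entry can make *S. maltophilia* appear as another non-fermenter. This is known with OxiSticks, sheep blood agar and LabPro 4.43, and needs checking in other setups. Filtering by probability will not solve it, as wrong names can score highly.

1. In both periods, find the oxidase-positive isolates that could be *S. maltophilia*. Look up their recorded wells with each oxidase entry.
2. Revive those whose name switches to *S. maltophilia*. The switch alone does not justify relabelling them.
3. Test one fresh culture of each with the original oxidase product and a second one. Read them blind, at the specified times and beside controls, and keep both results.
4. For two negatives, adopt the negative biotype, treating 85% or more as high probability.
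5. For one or two positives, establish the species independently, for example by MALDI-TOF.

Recount the patients using the resolved names, and compare the two periods on those totals.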